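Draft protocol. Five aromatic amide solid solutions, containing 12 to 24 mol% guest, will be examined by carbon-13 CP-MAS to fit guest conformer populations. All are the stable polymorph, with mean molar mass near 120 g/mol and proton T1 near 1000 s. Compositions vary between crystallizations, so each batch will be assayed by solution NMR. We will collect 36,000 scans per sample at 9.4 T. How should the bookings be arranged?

Comments. The obvious concern, that actual guest contents may differ from nominal ones, is met by the assay of every batch.

The schedule turns instead on multiplying a large number of repeats by a slow reset. In such experiments the waiting consumes the booking, and skipping the wait sacrifices the signal. With a 1300 s delay, each sample needs about eighteen months. An overnight slot would supply 36 scans, too few to reveal any trend in conformers.

These same batches can be made to relax faster without dissolving them. Dry milling with CuCl2 can give a T1 of about 1 s while conserving the crystal form, probably because spin diffusion lets the copper relax distant protons. Book provisionally for five nights, and prepare as follows.

1. Record each powder pattern and keep some untreated material.
2. Add 1.8 mg of anhydrous CuCl2 per 100 mg (1.6 mol%), and ball-mill dry at 30 Hz for 30 minutes.
3. Repeat the diffraction. If peaks move, or a halo or new phase appears, mill a fresh portion more gently.
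4. Measure saturation recovery over 0.01 to 30 s, with a few much longer delays.
5. Confirm each booking using a delay of 1.3 times T1, allowing thirteen hours if T1 is 1 s.
6. Schedule an undoped single-crystal refinement to check that the populations survive milling.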